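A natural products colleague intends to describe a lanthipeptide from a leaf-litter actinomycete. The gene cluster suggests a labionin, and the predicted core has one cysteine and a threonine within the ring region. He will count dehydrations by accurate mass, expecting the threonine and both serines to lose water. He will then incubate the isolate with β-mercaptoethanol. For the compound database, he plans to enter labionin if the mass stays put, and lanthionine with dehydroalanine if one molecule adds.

This plan could put the wrong structure in the database. Both candidates contain dehydrobutyrine (Dhb) from the threonine, and the rule assumes that it cannot react. In at least one scaffold, Dhb directly after the central labionin residue adds mercaptoethanol under mild conditions, with most converted in five hours. Whether that carries over to other scaffolds, positions or lanthionine rings is open, so his isolate needs its own check.

The deciding experiment is hydrolysis followed by derivatization and LC-MS, which distinguishes labionin from lanthionine. He should also treat a separate aliquot with iodoacetamide, since +57.02 Da would expose the free cysteine of an open chain with the same mass. Suppressed MS/MS fragmentation within the proposed rings would support closure.

He can keep the thiol experiment as a description of reactivity. Suitable conditions are 10 µM peptide with 10 mM β-mercaptoethanol in 20 mM Tris-HCl, pH 8.0, at 37 °C, with +78.01 Da measured after one and five hours.

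A negative result also needs care. Dhb may be present but unreactive, or consumed in a crosslink, for example to histidine, that blocks addition without altering the mass. NMR would show free Dhb, while hydrolysis and LC-MS would show the crosslink.

If he can express the cluster, he can compare a linear analogue with alanine replacing the ring-forming serines and cysteine, after confirming threonine dehydration. Its failure to react would not rescue his rule. Linear Dhb is unreactive in the known scaffold too, and the analogue lacks dehydroalanine, so both explanations would survive. He should avoid mutating the threonine, as alanine or serine there changes that scaffold's ring to lanthionine.

The isolation can proceed as planned, but the database entry should wait for the cysteine test and name the ring found in the hydrolysate.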